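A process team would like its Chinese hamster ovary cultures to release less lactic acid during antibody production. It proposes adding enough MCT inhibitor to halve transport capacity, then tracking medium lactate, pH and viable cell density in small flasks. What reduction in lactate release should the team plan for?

Medium lactate accumulates through efflux J. Ignoring re-entry, J = P × H × L, where P is permeability and H and L are intracellular proton and lactate concentrations. Halving P initially halves J. If production continues and H stays constant, however, L rises until it has doubled, restoring J. This may explain why glycolytic pancreatic cancer cultures maintain output under partial inhibition.

The team should therefore measure sustained output and permeability separately. Rearranging gives P = J/(H × L). During rapid washout from lactate-loaded cells, J is intrinsic buffering capacity times the initial rate of intracellular pH rise. Repeat that measurement after prolonged dosing to detect recovery.

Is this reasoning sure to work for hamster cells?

No. It requires glycolysis to tolerate lactate, and results vary by laboratory and cell type. Check these cells with added L-lactate at matched pH. If output falls, also examine cell density and intracellular pH, because acidification slows production.

Plan for no reduction until the flasks show a lasting drop per viable cell.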